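Protease harvesting is meant to collect successive crops of cells from heart tissue. In serum-free medium, later crops can collapse, probably because the enzyme also removes the dish's adhesive coating. I would have blamed exhausted tissue.

Protease also opens schistosome larvae to antibodies, yet nerve staining can vanish while cilia stay bright, probably because the antibody's targets in nerves are digested. Both treatments seem to overreach, and the damage passes for biology.

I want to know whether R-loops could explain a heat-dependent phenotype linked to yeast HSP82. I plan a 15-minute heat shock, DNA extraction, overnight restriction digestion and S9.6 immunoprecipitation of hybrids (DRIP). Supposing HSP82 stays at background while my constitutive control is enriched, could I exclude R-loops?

I would be measuring only what outlasts processing, which spares sturdy structures preferentially. Extraction and digestion correspond to the protease, my control to the cilia, and induced hybrids to the coating or nerves. I might reject a correct explanation.

So I couldn't exclude them. DRIP can miss acutely induced hybrids with its control intact, probably through their instability, although the evidence is from one gene. Unlike a coating, they can't be reapplied. I'll crosslink cells expressing FLAG-tagged RNase H1 before pelleting (1% formaldehyde, 10 minutes) and precipitate the tag, comparing this R-ChIP signal with unshifted, intergenic and induced empty-vector controls. Because occupancy is indirect evidence, I'll also ask whether the phenotype strengthens in a hybrid-accumulating THO mutant and weakens with RNase H1 overexpression.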